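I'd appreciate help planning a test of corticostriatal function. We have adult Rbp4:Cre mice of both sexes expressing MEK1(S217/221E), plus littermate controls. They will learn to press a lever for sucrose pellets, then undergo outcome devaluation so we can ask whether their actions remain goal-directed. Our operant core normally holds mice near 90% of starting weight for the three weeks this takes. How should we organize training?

Three weeks of rationing is the concern with this genotype. Rbp4:Cre is also active in liver, and these mutants have enlarged livers. Informal experience, confined to males, is that they can sicken and die under mild restriction, for undetermined reasons. A 90% weight floor isn't known to protect them.

Begin by following weight, condition and survival in freely fed animals of both sexes, and write down humane endpoints. Then give healthy mutants and controls the same 2-hour fast before one short daily session, extending to no more than 4 hours and refeeding afterward. Such fasts support learning in 5-minute reaching sessions, but you will need to pilot them for lever pressing. Keep checking health daily, since better survival isn't assured.

Establish reliable pressing before devaluation. These mutants also move less in an open field, so low press rates alone won't demonstrate a corticostriatal defect.

Proceed to devaluation if weight holds and pressing is sufficient to score. If the mutants become ill, end the fasts and try activating MEK1 by local viral delivery.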